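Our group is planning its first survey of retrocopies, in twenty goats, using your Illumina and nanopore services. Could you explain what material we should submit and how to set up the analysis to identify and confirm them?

I would sequence all twenty goats with PCR-free Illumina at 25 to 30x, using paired 150 base reads, then run nanopore at 20 to 30x on the three or four that together carry the most candidates. Nanopore on all twenty is better if you need every insertion's full sequence and can afford it.

Submit 5 to 10 mL of EDTA blood per goat, shipped chilled, or frozen ear tissue, which is preferable for twins because their blood can be chimeric. For extracted DNA, typical amounts are 1 to 2 µg for Illumina and 3 to 5 µg for nanopore, measured by Qubit, with nanopore fragments mostly above 30 kb. Confirm requirements before shipping, and freeze spare aliquots from everyone so you need not resample.

Map the short reads with BWA-MEM to an annotated goat reference such as ARS1. Retrocopies come from spliced mRNA, so look for reads joining exons and for deletion calls from Manta or Delly that precisely match introns. A sensible starting filter is two missing introns per gene, each supported by at least three reads, with single junctions kept for manual review. Extra depth confined to exons is not enough, since a complete duplicate can look the same if its introns are too divergent to map. Locate insertion sites from exon reads whose mates cluster elsewhere, or use sideRETRO to automate the search. Also align transcripts to the reference to catalogue existing retrocopies, which can otherwise look like new ones.

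Map nanopore reads with minimap2, call insertions with Sniffles2, and compare their sequences with the parent transcripts. A convincing retrocopy lacks introns, has reads reaching unique sequence on both sides, and usually has a poly(A) tail and a short target site duplication. Truncation at the 5' end is common. Genomic alignment can miss joined exons, so before rejecting a candidate, realign reads containing its exons, including clipped and unmapped ones, in a separate pass with a splice-aware aligner such as GMAP.

Finally, genotype each site across all twenty goats and confirm a subset by PCR and Sanger sequencing of both junctions, including a noncarrier control. Two flanking primers plus one inside the insertion will distinguish heterozygotes from homozygotes. Keep samples away from cDNA work, since contamination mimics the exon junction signal.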